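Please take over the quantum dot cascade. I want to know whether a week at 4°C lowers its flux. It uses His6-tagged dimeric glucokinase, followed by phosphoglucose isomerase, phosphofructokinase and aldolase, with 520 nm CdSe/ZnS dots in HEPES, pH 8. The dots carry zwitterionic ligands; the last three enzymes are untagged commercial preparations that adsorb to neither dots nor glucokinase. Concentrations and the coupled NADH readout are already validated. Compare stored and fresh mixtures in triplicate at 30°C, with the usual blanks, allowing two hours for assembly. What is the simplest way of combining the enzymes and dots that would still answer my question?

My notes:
I need stored and fresh mixtures that differ only in age, so the question is whether putting everything in one tube compromises that. The His6 tags bind the ZnS surface, and a glucokinase dimer has two, so it can bridge dots into clusters. If all four enzymes were competing for that surface, order of addition could matter considerably, because the first might aggregate the dots before the others got on. Here the other three bind neither dots nor glucokinase. They stay in solution whenever I add them, and staged loading would gain me nothing.

Glucokinase could still form clusters by itself, and they might grow during the week. But both arms get the same ratio and the same two hours of assembly, and any later change in activity from clustering is part of the storage effect I'm being asked to measure. Ordinary mixing before pipetting takes care of settling.

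Commercial enzymes can bring ammonium sulfate, glycerol or chelator with them, and the dots absorb at 340 nm. Those would concern me in a new assay, but these concentrations and the NADH readout are validated, and the blanks will contain the same materials. Slow zinc release from the shell might inhibit an enzyme, or phosphofructokinase might dissociate in the cold. Again, either would be a true loss of flux on storage, and I haven't been asked to assign a cause. HEPES becomes slightly more alkaline when chilled, but that reverses once both sets reach 30°C.

I'll combine the four enzymes in HEPES at the validated concentrations, add the dots, mix gently and leave them for two hours. Three independently assembled tubes go to 4°C for a week. On day seven I'll make three more the same way from the same properly kept stocks, bring all six to 30°C, and start them with the same substrate and readout mix alongside the usual blanks. I'm confident that this single-tube assembly is enough to answer the question.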